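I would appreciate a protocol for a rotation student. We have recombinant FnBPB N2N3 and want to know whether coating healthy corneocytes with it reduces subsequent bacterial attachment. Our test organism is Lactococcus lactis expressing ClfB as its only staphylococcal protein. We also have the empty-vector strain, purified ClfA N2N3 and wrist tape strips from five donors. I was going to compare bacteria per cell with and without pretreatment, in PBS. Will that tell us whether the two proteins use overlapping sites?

Split every donor's sample across all treatments and make the direct comparison you proposed. Skin varies between people, so each donor needs their own baseline.

FnBPB pretreatment can mislead when the incoming bacteria also display FnBPB. The bound domain may then link to its counterpart on their surface, replacing blocked attachment with clumps. Your lactococci carry only ClfB, so the partner for that interaction is missing. You can use FnBPB as an ordinary competitor, with these steps.

1. Assign pieces from each donor to buffer, FnBPB N2N3 and ClfA N2N3. ClfA shows whether adding a related, nonbinding protein has any effect.
2. Apply the proteins at 6 µM for 40 minutes at room temperature. Handle the buffer pieces identically.
3. Wash off unbound protein, so that any competition comes from material on the corneocytes.
4. Add the ClfB strain in PBS at the same density throughout, and incubate for one hour at 37 °C. Run the empty-vector strain on parallel pieces to measure background.
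5. Rinse, stain and code the slides. Have the student count at least ten cells per condition without knowing the treatments.
6. Work out relative adherence as 100 × treated mean / buffer mean for each donor. Use the five donors as your independent replicates.

A reduction with FnBPB but not ClfA supports overlapping sites, and you can take it at face value. If counts stay level, confirm that the FnBPB preparation binds purified loricrin and try a concentration series. An active blocker that still has no effect at saturation suggests that ClfB can attach through sites it leaves free.

Keep the conclusion to shared sites on healthy skin. FnBPB binds several host proteins, so competition alone will not name the one responsible, and diseased skin may expose a different mixture.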